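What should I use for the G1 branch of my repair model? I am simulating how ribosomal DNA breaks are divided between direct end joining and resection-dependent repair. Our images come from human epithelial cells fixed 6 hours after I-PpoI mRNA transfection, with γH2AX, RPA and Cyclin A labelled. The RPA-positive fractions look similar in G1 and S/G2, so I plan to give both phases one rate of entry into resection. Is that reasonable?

**Best answer:** Nucleolar RPA appears on different schedules in the two populations. In the first 2 hours after transfection it is found almost entirely in S/G2, whereas G1 cells begin to show it at around 4 hours. Similar fractions at 6 hours therefore cannot justify a shared rate, which would send too many fresh G1 breaks into resection in your simulation.

You need early measurements before fitting anything.

1. Collect samples at 0, 1, 2, 4 and 6 hours after adding mRNA. This matters most. If resources allow just one new sample, make it 2 hours.
2. Split cells by Cyclin A and establish that early cutting is comparable, using γH2AX plus nuclease staining if available. Otherwise, delayed cutting could pass for delayed resection.
3. Count RPA foci inside nucleoli as well as around them. Foci may come before caps, and a cap by itself is no evidence of resection.
4. Take the positivity threshold from cells given catalytically inactive enzyme.
5. For every phase and time, calculate f = RPA-positive damaged cells / all damaged cells, and draw both curves.
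6. Make sure the signal drops with CtIP depletion or MRE11 inhibition and comes with RPA2 Ser4/Ser8 phosphorylation.
7. Constrain the prompt response using the earliest sample in which both phases are clearly damaged and S/G2 RPA is above background.

If the curves diverge and later converge, use phase-specific early terms and a separate delayed G1 term. Remember that f describes cells, so it is not directly a probability per break.

Label any mechanism for the delay as an assumption. Continued recutting may create persistent breaks that G1 eventually resects, but this has not been directly tested, and your curves could equally reflect inherently slow G1 processing. The timings also come from only two human lines. Fit your own, and do not carry them over to irradiation or other loci.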